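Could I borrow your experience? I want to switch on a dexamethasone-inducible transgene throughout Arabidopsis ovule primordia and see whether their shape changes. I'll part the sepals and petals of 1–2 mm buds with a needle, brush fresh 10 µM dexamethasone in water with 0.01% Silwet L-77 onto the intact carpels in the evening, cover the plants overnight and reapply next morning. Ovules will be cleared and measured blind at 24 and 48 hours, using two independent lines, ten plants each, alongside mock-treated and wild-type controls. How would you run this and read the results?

Let's sketch the route from brush to ovule. The primordia sit inside the carpels, so our first question is whether dexamethasone gets through. To defeat the experiment, the wall would have to keep the internal concentration below what activates the receptor. We have a small, fairly lipophilic steroid, a young wall only a few cells thick, and a system that typically responds well below 10 µM. With a wetting agent, overnight humidity and a second dose, we should expect it to reach the whole primordium without cutting the carpels.

Next we need to consider stage, because ovules change shape quickly on their own. Bud length is only a rough guide, and towards 2 mm the integuments will generally be well advanced. A stage mismatch could rival a modest shape effect, so we should clear a few buds at the outset and favour the smallest, going smaller if we want the earliest finger-like primordia.

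Could opening the buds or the steroid itself distort the ovules? The needle stays outside the carpels and 0.01% Silwet is mild, so any effect should be small. Mock treatment accounts for handling, and dexamethasone-treated wild type accounts for the steroid.

We can run this essentially as planned, matching the solvent, using separate brushes and plants for mock treatment, and marking buds of the same starting stage. At 24 and 48 hours, we measure length, width and their ratio in a consistent optical plane, recording stage and averaging by plant. A change in both induced lines, absent from the controls and probably clearer at 48 hours, supports an effect of the transgene on shape. If nothing changes, we confirm expression in the ovules and conclude that it has no detectable effect in that window.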